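A blot for phosphorylated Src kinases is meant to tell you how active those enzymes are. Deplete their inhibitor in neurons, however, and activity can rise near the cell membrane while the whole-cell blot scarcely changes. Kinase elsewhere in the cell, left undisturbed, probably drowns the signal.

Microbiologists meet something similar when they stain a biofilm and dissolve all the dye in the well. Respiration without oxygen can thicken the film on the bottom, but a heavy ring at the air surface can dominate the reading. Each total includes so much unresponsive material that a strong local effect looks trivial.

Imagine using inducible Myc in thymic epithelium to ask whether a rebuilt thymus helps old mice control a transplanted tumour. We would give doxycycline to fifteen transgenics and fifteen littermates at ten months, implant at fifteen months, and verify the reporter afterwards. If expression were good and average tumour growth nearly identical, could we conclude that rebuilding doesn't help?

We could not. The transgenic group is our well, and we have dissolved it whole. Mice that regrew are the bottom film, or the membrane kinase, while the rest supply the background. Any benefit is multiplied by the fraction responding, so we might abandon an effect that exists.

In this model that fraction appears to be about a third, leaving perhaps five informative mice. Nonresponders express the reporter just as well, and their failure is unexplained.

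Whether regrowth restrains tumours remains open. To find out with fifteen responders, induce at least 45. Calibrate ultrasound volume against thymic cellularity in tumour-free mice, set a threshold, and classify every animal before implantation. Report the overall genotype result, but test your question by comparing enlarged mice separately with unenlarged transgenics and with littermates.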